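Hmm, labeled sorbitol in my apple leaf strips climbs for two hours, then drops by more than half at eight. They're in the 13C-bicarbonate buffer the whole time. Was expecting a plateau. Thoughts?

My best bet is that the label is running out. Bicarbonate is consumed and exchanges with room CO2, so your continuous feed becomes a pulse and chase while sorbitol keeps turning over. Use sealed vials, more buffer per strip and fresh 5 to 10 mM labeled bicarbonate near pH 7.5, replaced hourly.

Next is leakage. Sorbitol is apple's main export product, and cut strips can release it into the buffer. Analyze the medium, and if the missing label is there, count both together and cut wider strips. The third possibility is that the strips become waterlogged or stop photosynthesizing and consume their sorbitol. Float them under steady light at about 25 °C.

One run should separate these. Compare refreshed and unchanged buffer at 2, 4 and 8 hours, saving all the medium. Also give a 30-minute pulse to fresh strips and strips aged eight hours in unlabeled buffer. Rescue by refreshing indicates label loss, while weak incorporation in aged strips indicates tissue decline.

Check your existing data first, though. Falling enrichment with steady total sorbitol favors label dilution, whereas a shrinking total favors leakage or consumption. If the strips won't last, use the first two hours or feed 13CO2 to an intact leaf.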